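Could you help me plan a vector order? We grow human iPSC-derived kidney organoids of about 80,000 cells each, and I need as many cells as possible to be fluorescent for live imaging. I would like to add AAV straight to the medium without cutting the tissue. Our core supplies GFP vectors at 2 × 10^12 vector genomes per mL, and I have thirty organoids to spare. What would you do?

Order AAV6, plus a little AAV2 with the same cassette for comparison. This choice is likely to matter more than any handling adjustment. Expect signal across most of the organoid from AAV6 and faint labelling from AAV2, despite its routine use in culture. AAV9 may show nothing.

Confirm your cell count on three organoids. At 100,000 vector genomes per cell, 80,000 cells need 8 × 10^9 genomes, which is 4 µL of your stock. Divide the remaining organoids into nine for each capsid and nine without vector, and float them individually in a low-adhesion 96-well plate.

Photograph them all at 72 hours with fixed settings. Dissociate six per group for flow cytometry of live singlets, using the untreated group to define positivity. Section the other three and stain with LTL and for PODXL, because a glowing rim can conceal dark tubules or podocytes inside. Organoid coverage has not been well quantified, so rely on these measurements.

Finally, reduce the winning vector's dose as far as your imaging allows, checking viability and injury markers.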